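Where does an error go when a model cannot admit it? Cattle breeders test DNA-based predictions by their genetic correlation with actual traits. The predictions carry noise, probably from faulty pedigrees and genotypes. Setting that noise to zero should inflate their genetic variance and depress the correlation.

In muscle MRI, analysts often lock water's unhindered diffusion rate at a value that is probably too high. Water then seems more confined, and the fit returns thinner, yet believable, fibres. Each time, the adjustable quantities pay for the locked one.

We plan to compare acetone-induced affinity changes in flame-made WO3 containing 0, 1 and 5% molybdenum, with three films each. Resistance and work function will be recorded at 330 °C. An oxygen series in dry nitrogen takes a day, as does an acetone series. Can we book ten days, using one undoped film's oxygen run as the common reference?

The timetable locks something too.

- **Imposed:** constant affinity under oxygen, like zero noise or the chosen diffusion rate.
- **Left to compensate:** the reference slope, and then acetone's affinity shift, like the correlation or diameter.
- **At risk:** all nine results, sharing an error of unknown sign that replication cannot reveal.

Undoped, flame-made γ-WO3 can give a non-monotonic oxygen relation, possibly through molecular adsorption, so it cannot be presumed to calibrate even itself. The doped films need their own tests.

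Book at least twelve days, including an oxygen run for every composition and phase. Accept each only if R and φ rise reversibly and ln R is linear in φ. Fit each film's constant-oxygen acetone series separately to ln(R/R_air) = Δφ/(mkT), since it can stay straight where oxygen fails. Wherever a reference is rejected, compare those acetone slopes and quote affinity only as a range.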